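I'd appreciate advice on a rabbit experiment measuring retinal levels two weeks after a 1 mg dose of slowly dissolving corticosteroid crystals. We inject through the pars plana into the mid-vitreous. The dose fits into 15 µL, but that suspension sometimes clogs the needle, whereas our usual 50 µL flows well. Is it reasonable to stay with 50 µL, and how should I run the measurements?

Yes, stay with 50 µL. Dilution is a concern when slowly dissolving particles are placed under the conjunctiva. There, a large bleb can deliver several times less drug to the retina than a compact one, possibly because it meets more conjunctival vessels and lymphatics. Your crystals go into the vitreous, so they form no depot against those vessels, and that reasoning gives you no cause to tolerate clogging.

Prepare the drug at 20 mg/mL and resuspend it just before filling each syringe. Assay a few test ejections to verify that 1 mg comes out. Inject slowly, avoid the lens, note any leakage, and check eye pressure afterwards as usual.

At two weeks, remove the vitreous carefully before collecting the retina, because even a few adhering crystals could dominate the result. Use calibration standards prepared in retinal homogenate and express drug per gram of tissue. Report the geometric mean with its confidence interval, treating the animal as the independent unit.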